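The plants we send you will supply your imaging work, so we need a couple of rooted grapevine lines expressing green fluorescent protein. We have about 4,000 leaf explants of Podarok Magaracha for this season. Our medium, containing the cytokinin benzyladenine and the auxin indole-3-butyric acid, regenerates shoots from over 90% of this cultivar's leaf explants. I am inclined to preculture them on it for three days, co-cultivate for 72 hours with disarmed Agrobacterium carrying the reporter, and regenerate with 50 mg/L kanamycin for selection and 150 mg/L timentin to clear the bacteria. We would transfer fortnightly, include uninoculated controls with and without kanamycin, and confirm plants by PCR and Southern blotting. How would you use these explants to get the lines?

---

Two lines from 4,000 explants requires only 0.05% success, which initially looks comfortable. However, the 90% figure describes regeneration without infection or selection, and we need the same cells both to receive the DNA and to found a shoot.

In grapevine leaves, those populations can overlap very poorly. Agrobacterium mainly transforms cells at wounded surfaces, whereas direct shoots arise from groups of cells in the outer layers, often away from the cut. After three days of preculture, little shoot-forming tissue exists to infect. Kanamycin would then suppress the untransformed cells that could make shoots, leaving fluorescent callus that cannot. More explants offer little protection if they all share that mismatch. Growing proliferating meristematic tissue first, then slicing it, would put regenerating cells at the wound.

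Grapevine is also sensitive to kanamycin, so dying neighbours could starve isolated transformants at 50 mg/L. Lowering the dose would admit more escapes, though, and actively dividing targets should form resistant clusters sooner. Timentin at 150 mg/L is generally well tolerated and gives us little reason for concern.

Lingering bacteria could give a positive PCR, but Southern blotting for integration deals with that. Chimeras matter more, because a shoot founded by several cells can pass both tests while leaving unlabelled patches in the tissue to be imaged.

Before rebuilding the explant, though, we should ask whether fluorescent callus would really be incapable of making shoots, or would simply need different hormones. Our recipe has proved itself only on uninfected, unselected cells. Nothing in the plan distinguishes these explanations, and the useful clue is purely empirical. In some grapevine material, replacing indole-3-butyric acid with indole-3-acetic acid allows rare transgenic shoots, whereas adding more of the original auxin does nothing. The effective range seems narrow, although support for any exact dose is slender.

We should therefore divide the inoculated explants between the two auxins, each at 0.1 to 0.5 mg/L in 0.1 steps with 2.5 mg/L benzyladenine, alongside our present recipe. Each group gets at least 150 explants, with the surplus concentrated around 0.4 mg/L indole-3-acetic acid and neighbouring benzyladenine doses. We would keep every group on its own medium under selection until shoots form, and score independent fluorescent shoots. Patchy ones need another regeneration before rooting and molecular confirmation. This gives us a reasonable chance of two lines, with little to spare.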